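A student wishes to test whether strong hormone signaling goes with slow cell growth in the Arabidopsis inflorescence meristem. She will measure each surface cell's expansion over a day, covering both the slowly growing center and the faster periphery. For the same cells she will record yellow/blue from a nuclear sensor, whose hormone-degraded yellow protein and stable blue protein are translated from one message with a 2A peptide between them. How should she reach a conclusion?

Most people would begin by plotting growth against yellow/blue for all cells together.

**1. Why might that plot mislead her?**

It treats every low ratio as strong signaling. In this tissue, however, a degron-free reporter, pRPS5a-driven VENUS-2A-TagBFP, has a lower ratio at the center and a nearly even ratio elsewhere. The reason is unknown, and it has not been established whether sensors do the same. If hers does, slow central cells will have low ratios regardless of the hormone, creating or exaggerating the very relationship she is testing.

**2. What should she measure before interpreting it?**

She needs the spatial pattern of the ratio without hormone-triggered degradation. To obtain it, she builds a degron-free line with her sensor's promoter, fluorophores and linker, puts a nuclear localization signal on both proteins, and checks expression in the generation to be imaged.

She then images and processes the two lines in the same way, calculates a ratio for every surface nucleus, and aligns the meristems on their centers, perhaps using a CLV3 marker. She divides each image's ratios by their mean and compares the maps side by side. That step gives a common scale, but any dip survives it. Finally, she confirms on unscaled values that hormone treatment lowers the sensor's ratio without changing the control's.

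**3. Which cells can support her conclusion?**

Cells in regions where the control is flat can be used directly. Where it dips, their apparent signaling may be inflated, although the dip does not prove that signaling is absent. Dividing by the control map is an unvalidated fix that assumes equal bias in both lines. She should seek an independent readout for those cells, bearing in mind that FRET alone gives hormone concentration, whereas degradation also requires receptors.

She should test the relationship within the flat regions. If it appears only when cells from the dip are included, she should not claim it without independent support.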